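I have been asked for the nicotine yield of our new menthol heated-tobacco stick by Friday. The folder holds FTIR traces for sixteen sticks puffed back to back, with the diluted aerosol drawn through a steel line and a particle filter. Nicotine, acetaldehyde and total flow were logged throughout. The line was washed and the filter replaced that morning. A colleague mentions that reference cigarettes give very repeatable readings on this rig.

My main decision is which sticks to believe. I would normally skip the first few as conditioning, but heated-tobacco condensate can build up in the line and filter, soaking up nicotine and releasing it slowly. A late plateau could therefore be steady and too low. Cigarettes may never show this, so their repeatability settles nothing.

I'll calculate each yield as Y = Q × ∫(C − background) dt, tail included, with total diluted flow Q and mass concentration C at the same temperature and pressure. Beside it I'll plot lag, the nicotine peak time minus the acetaldehyde peak time.

Starting at stick one, where the peaks should coincide, I'll keep sticks until just before lag grows or yield falls. That may leave three or four, though the onset is poorly established and my traces must decide. If timing and recovery hold throughout, all sixteen can stay.

For replication I'll book several short runs, cleaning and changing the filter between them, and report the mean and spread across runs. Direct pad collection will check the absolute level.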